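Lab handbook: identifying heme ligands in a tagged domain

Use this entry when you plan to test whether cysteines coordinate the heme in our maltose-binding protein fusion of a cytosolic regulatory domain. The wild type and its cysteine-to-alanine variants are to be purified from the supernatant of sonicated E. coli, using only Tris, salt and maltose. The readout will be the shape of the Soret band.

1. Purify all variants in the usual buffer, so that their spectra are comparable. One recipe is enough. Parallel Triton X-100 and dodecyl maltoside preparations are for membrane fragments, such as the transferrin receptor's, whose apparent ligation can change with detergent conditions. This soluble domain never meets detergent.
2. Keep imidazole out, because it displaces cysteine ligands.
3. Scan against matching buffer to remove background absorbance.
4. Look for bands near 370 and 450 nm, which indicate two thiolates, and assign candidate ligands from the variants that lose them.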